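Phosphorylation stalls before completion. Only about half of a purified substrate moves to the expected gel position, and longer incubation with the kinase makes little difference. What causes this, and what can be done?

Most often, either the reaction has run down or part of the substrate cannot be phosphorylated. To distinguish these, split a stalled reaction and add fresh kinase, fresh ATP with magnesium, both, or buffer alone for another hour. In a fifth tube, add fresh substrate to see whether the original mixture is still active.

If fresh kinase helps, the enzyme is losing activity. Add it in two or three portions, work at 25 to 30 °C, and include 1 mM fresh DTT and 0.1 mg/mL BSA. If ATP helps, suspect depletion or ADP inhibition. Use 1 to 2 mM ATP with 10 mM MgCl2, keeping ATP well above the concentration of sites. For concentrated reactions, add 5 mM phosphoenolpyruvate and about 10 U/mL pyruvate kinase, with some KCl, or desalt and restart.

If nothing helps but fresh substrate shifts, some of the original protein is probably aggregated, misfolded or lacking a required priming phosphate. Spin it hard and isolate the properly sized peak by gel filtration. If that fails, try expression at 16 to 18 °C, moving a tag away from the site, or adding the priming kinase if one is needed.

A contaminating phosphatase can also produce a plateau, particularly with protein from eukaryotic cells. Remove ATP from some product and see whether the shift fades on incubation with your protein preparations. If so, add 10 mM beta-glycerophosphate and 1 µM microcystin for serine or threonine sites, or 1 mM activated orthovanadate for tyrosine.

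Bear in mind that the unshifted band may already be phosphorylated, because only some sites alter mobility. Check by intact mass, looking for 80 Da steps, or on a Phos-tag gel beside a phosphatase-treated control, before optimising at length. Include substrate that has never seen your kinase, since even protein from E. coli can arrive partly phosphorylated, and only the increase over that baseline reflects your reaction.

If conversion stays at half and you need homogeneous product, separate the forms by anion exchange with a shallow salt gradient, where the phosphorylated form usually elutes later. Coexpressing substrate and kinase is another good fallback.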